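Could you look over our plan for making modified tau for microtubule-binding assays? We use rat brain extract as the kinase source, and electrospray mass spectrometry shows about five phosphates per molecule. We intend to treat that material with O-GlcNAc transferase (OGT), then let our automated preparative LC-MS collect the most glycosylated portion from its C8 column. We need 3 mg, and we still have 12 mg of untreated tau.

Your tau would reach the column already phosphorylated, and even five phosphates can abolish detectable sugar enrichment. Mixed phosphoforms probably obscure the small retention shift, which mass-triggered collection cannot repair.

Start from the untreated stock. Glycosylate it, collect narrow C8 fractions and keep those with the greatest mass gain, counting 203 Da per sugar. Desalt, reglycosylate and refractionate the remainder. Add extract to the desalted, enriched pool last, with 10 µM PUGNAc to protect the sugar. You forgo at most about a 1.4-fold glycosylation boost, and overall phosphorylation should barely change.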